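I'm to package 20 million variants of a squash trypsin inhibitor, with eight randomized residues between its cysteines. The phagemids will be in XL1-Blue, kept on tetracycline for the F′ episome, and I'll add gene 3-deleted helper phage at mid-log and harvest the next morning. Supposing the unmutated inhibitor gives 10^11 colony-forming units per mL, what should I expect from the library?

I'd be forecasting a mixed population from one well-behaved member, and these cells can take up what their neighbours release. In a pure, harmless culture, that exchange hardly matters. In a mixture, a few damaging members might travel and disable far more producers than originally carried them.

Some of my cysteine-rich variants could well harm the host, and XL1-Blue has the pili to admit them. So 10^11 may be a large overestimate, and I could end up panning too few copies of each clone. Superinfected libraries can fall several logs below their parent, though reinfection is only a possible explanation. The evidence comes from a helical scaffold, so for mine it's a suspicion.

I'll superinfect small cultures of parent, library and an equal mixture. If the library yields well, I'll carry on. If it yields poorly and the mixture gives far less than half the parent's titer, library cells are suppressing the others. In that case I'll produce in F-negative cells, keeping XL1-Blue for cloning, recovery and titering. Cells without pili can't be superinfected, so I'll first transform DH5alpha with helper DNA. Then I'll electroporate the purified library pool into them, aiming for 60 million transformants, and grow overnight at 32°C with selection for both plasmids.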